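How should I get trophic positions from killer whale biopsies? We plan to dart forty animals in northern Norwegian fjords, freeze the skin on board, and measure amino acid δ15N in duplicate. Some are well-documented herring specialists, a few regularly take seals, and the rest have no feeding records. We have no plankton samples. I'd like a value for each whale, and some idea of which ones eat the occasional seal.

Best answer: The missing plankton needn't worry you, since measuring individual amino acids gives each biopsy its own record of the baseline.

The harder part is converting a chemical difference into a number of feeding steps. Any such conversion assumes that one signal climbs by a set amount per step while another stays put. Carry it into an animal where the gap opens more slowly, and it counts too few steps.

That can happen in these whales with the customary glutamic acid–phenylalanine equation, partly because phenylalanine itself appears to rise. Expect it to put them near 2, as though they grazed on algae.

Proline gives plausible values in Norwegian killer whale skin, using TP = 1 + (Pro − Phe − 3.1)/4.5. Results from other labs are mixed, and the formula can misrank species, so try it on your documented animals first. They should come out near one plus the diet-weighted mean position of their prey, or about 3.7 on herring, though fish-eaters can read half a level high. If they miss badly, don't rely on it. Absolute uncertainty is around 1.5 levels, much of it shared, so compare only within this population and tissue.

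Trophic position won't reliably reveal an occasional seal, and neither will threonine in skin. Instead, cluster the untransformed values of alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, using Euclidean distance and complete linkage. Then label the clusters from the whales whose diets you know.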